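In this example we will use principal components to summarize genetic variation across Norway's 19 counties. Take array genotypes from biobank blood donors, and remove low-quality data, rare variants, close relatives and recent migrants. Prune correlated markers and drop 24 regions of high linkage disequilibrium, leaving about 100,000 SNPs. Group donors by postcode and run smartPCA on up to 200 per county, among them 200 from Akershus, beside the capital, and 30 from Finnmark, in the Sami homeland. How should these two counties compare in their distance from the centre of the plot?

The main thing to check is whether your sampling could decide the picture. PCA gives its cleanest map of ancestry with evenly sampled groups and roughly independent markers. Your pruning and removal of relatives and long-range linkage regions deal with the usual spurious axes, but the groups are uneven. The origin is the sample mean, so large counties pull it towards themselves, while 30 people from Finnmark barely move it.

That effect is too small to create the contrast here. Akershus is only one of many well-sampled counties, and even equal weighting would give Finnmark just one nineteenth of the total, shortening its distance along a fixed axis by only a few percent. Sparse sampling is more likely to weaken a Finnmark axis or push it to a later component. Sami and Finnish-related ancestry is also strongly differentiated compared with most variation within southern Norway, so 100,000 SNPs should detect it in 30 people.

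Postcodes also record residence, and Finnmark's donors will include people with southern roots. That dilutes the signal and spreads individuals out, but is unlikely to erase it. Akershus has drawn people from all over Norway, which pulls its average towards the national mean.

You should expect Akershus close to the centre and Finnmark much farther out, probably among the most displaced counties on a leading component. Finnmark should form an elongated scatter, with some donors overlapping the main cluster and others far beyond it. The exact distance depends on sampling, but that ordering should hold.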